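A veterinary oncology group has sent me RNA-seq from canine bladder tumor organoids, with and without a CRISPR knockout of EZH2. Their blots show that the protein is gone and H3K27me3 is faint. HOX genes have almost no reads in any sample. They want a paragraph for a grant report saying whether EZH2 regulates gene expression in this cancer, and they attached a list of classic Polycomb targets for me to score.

A quick score could wrongly declare EZH2 unimportant here. Faint H3K27me3 may still cover HOX promoters. That happens in Ezh2-null mouse lung tumoroids, where Hox stays silent despite responding in monolayers, and lineage genes that shed the mark rise instead. I'll report HOX as unexpressed, compare the organoid genotypes across all genes, and look closely at urothelial lineage regulators. Since I'm borrowing from one mouse model, I'll also request H3K27me3 maps to see whether these dog organoids keep the mark at HOX and lose it at induced genes.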